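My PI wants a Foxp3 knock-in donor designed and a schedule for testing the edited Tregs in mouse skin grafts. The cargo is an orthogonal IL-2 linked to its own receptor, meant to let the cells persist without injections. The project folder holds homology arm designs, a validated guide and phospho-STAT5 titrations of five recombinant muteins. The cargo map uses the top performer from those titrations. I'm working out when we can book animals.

The cargo was chosen entirely from free-protein data, and nobody has tested it as a fusion. Once tethered, a potent mutein can give almost no support while an attenuated one keeps cells growing. Rejected grafts would then tell us little about whether self-sustaining Tregs help.

So the donor waits for a retroviral screen. I'll cross strong, intermediate and very weak selective muteins with glycine-serine and CD25-derived linkers that cover the modeled span, treating each pairing as its own candidate. The precedent for weak ligands winning is slim, and this will check it in our hands.

In cytokine-free cultures, with fed and starved references, I'll measure phospho-STAT5 at 15–18 hours after transduction and on day three, including in untransduced neighbors. The cargo will be whichever selective pairing gives the best day-five to day-one ratio of reporter-positive fractions, provided it maintains Bcl-2, dilutes dye and still answers native gamma-chain cytokines.

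Foxp3 targeting stays, since the fusion could make conventional T cells more destructive. I'll book animals once the knock-in cells also survive withdrawal.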